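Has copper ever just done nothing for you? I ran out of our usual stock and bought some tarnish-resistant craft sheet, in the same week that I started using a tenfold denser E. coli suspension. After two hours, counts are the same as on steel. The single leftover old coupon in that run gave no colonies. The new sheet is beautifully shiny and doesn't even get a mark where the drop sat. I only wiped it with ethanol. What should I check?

Your new sheet almost certainly has a clear coating, which is usually what makes craft copper tarnish-resistant. Bare copper normally marks under a drop, and the old coupon killed the same suspension, so the denser inoculum isn't to blame.

1. Check for lacquer first. Rest the sides of two multimeter probes gently on the face. Bare copper reads near zero ohms, while lacquer reads open circuit. Pick at a corner too, in case there is a peelable film.
2. Soak a piece in acetone for 10 minutes, wipe and retest. This removes many lacquers that survive ethanol, but baked coatings may need sanding with 400 grit, followed by 800 or 1200.
3. If it conducted from the start, suspect a thin inhibitor such as benzotriazole, which sanding also removes. If sanding exposes silvery metal, you have copper-colored aluminum or plated stock and should replace it.

For a quick check, put a drop of salty vinegar on stripped and untreated pieces and let it dry. Bare copper should stain. Then run both alongside steel and the old coupon, cleaned, for the same two hours. Prepare them at the same time, since oxide regrowth affects killing.

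For data you need to compare with earlier runs, order uncoated C110 sheet or your usual grade, because stripping can be patchy and sanding changes the finish.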